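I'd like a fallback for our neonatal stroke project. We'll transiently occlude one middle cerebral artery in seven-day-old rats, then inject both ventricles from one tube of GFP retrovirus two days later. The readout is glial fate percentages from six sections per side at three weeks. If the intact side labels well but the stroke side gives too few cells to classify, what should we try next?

A weak virus stock would be most people's guess, but good labelling from the same tube would exclude it. Notice, though, that the lesion can act on the population you divide by, and a dwindling reference makes whatever is compared with it look larger. In mixed transfers, knockout B cells can slow their normal neighbours' division, and so appear more improved than they are.

Your labelled total may be dwindling too. Simply scoring more sections would then give precise percentages in which a spared lineage seems to have grown.

After neonatal hypoxia-ischemia, injection at two days labels fewer cells on the damaged side, probably because dividing progenitors are depleted while stem cells survive and expand. I suspect the same after stroke. Check by counting dividing subventricular cells on injection day and GFP cells 48 hours later. If labelling is a third of the intact side's, plan on triple the tissue. Then estimate each side's labelled total at three weeks, allowing for sampling, and convert every fate percentage into a count.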